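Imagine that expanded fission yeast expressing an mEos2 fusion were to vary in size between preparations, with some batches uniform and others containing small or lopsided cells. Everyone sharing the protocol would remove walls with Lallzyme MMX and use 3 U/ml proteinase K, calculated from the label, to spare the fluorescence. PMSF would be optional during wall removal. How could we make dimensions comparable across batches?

The usual correction divides each length by the gel's expansion factor, but that assumes every cell follows its gel. Observed length equals original length times local expansion, so the corrected value is wrong by the ratio of local to gel expansion. A cell that doubles inside a fivefold gel reads as two-fifths its true size, and no single divisor repairs distortion.

Local expansion must therefore be made uniform. At minimal proteinase K it fails when PMSF accompanies Lallzyme, whose weak protease probably contributes some of the necessary digestion. It also fails when proteinase K drops lower, and labels can promise activity of which a third is missing. This protocol allows both sources of variation.

Assay each stock by tyrosine release from casein. Divide one fixed batch among Lallzyme alone, with solvent and with PMSF, for two hours at 30°C. After gelation, digest each for 30 minutes at 37°C with a true 3 U/ml or a higher dose. Remove the PMSF option, retitrate for new lots, and adopt the brightest uniformly expanding condition.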